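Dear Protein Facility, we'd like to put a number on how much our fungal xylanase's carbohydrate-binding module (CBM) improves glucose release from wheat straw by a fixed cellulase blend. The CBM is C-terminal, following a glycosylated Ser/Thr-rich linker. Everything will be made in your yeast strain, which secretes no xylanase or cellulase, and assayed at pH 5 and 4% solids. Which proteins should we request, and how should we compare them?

Background xylanase is what most clients would worry about, but this host makes none. The harder issue is that you are subtracting from an assembly with two accessory parts. Removing one sounds gentler than removing both, yet the part left alone can become a liability. In some virus-infected mice, depleting either of two T-cell classes lowers survival while depleting both barely changes it. Nobody knows why, though each may normally restrain the other.

If we removed just your CBM, the linker would be left alone, and whatever harm it did would swell your estimate. A retained glycosylated linker can leave a xylanase needing several times the dose of its bare catalytic domain on straw, even with normal stability and good activity on isolated xylan. Experience varies among laboratories, so this needs measuring for your enzyme.

Please request three proteins: full-length, catalytic domain with linker, and catalytic domain alone. We would end the last a few residues after its final helix, before the Ser/Thr stretch, as trimming tighter may lower stability. We'll supply melting temperatures so that you can work well below the lowest.

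Titrate each into your blend by moles, spanning at least a hundredfold, and interpolate the doses needed for several glucose targets. Report domain-alone dose over full-length dose as the net benefit of the CBM with its linker. Beside it, give domain-with-linker dose over domain-alone dose, where a value clearly above one reveals a linker penalty.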